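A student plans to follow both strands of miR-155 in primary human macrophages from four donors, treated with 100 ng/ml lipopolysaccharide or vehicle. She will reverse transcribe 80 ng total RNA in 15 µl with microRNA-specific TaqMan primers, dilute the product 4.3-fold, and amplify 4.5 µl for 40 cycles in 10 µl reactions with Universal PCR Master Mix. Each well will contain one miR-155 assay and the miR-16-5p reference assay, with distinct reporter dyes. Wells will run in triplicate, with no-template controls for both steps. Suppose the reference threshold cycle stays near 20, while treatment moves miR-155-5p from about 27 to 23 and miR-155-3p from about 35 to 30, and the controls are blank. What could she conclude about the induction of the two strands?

The reference shares each well with a much rarer target, and no primer limitation is described. At cycle 20, miR-16 leads untreated miR-155-3p by 15 cycles, roughly 30,000-fold, so it will plateau first and can suppress the weaker reaction. This would delay the scarcest samples most, inflating apparent induction, and neither a steady reference nor blank controls would reveal it. Cycle 35 is also inherently noisy.

Both strands are very probably induced, nominally 16-fold for 5p and 32-fold for 3p. However, that gap is only one cycle, so she cannot conclude that 3p is induced more strongly. She should run the assays in separate wells before reporting either fold change.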